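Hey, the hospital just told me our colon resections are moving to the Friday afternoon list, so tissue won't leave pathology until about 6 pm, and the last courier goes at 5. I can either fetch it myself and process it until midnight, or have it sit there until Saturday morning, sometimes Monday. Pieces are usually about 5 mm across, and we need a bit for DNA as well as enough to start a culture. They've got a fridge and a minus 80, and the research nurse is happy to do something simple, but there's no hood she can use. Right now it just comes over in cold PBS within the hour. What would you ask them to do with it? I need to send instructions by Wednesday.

I'd have the nurse put it straight into cold storage medium that you supply and keep it in the fridge for Saturday collection. Colon tissue generally grows well after a night at 4°C, so you needn't work until midnight. Monday is often workable for tumour, but expect lower yields and more contamination, with normal mucosa suffering most.

Supply sterile tubes containing 10 to 15 ml of Advanced DMEM/F12 with 10 mM HEPES, GlutaMAX, penicillin/streptomycin, 100 µg/ml Primocin and 10 µM Y-27632, replacing them every week or two. Opening one briefly doesn't need a hood.

You could send this: "Please place the fresh, unfixed tissue in one of our cold tubes as soon as possible, using sterile forceps. Leave it whole and fully submerged, close the lid tightly, and label it with the study ID, resection time and time into the tube. Keep it in the fridge at 2 to 8°C, away from the back wall, and message me. Please do not freeze it or add formalin."

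Take the DNA piece yourself on collection, since DNA will be fine over a refrigerated weekend and there's little tissue to spare. Bring the tube back on wet ice, wash the tissue several times with antibiotics, freeze a 1 to 2 mm corner and culture the rest.

If Mondays become common and those cultures fail, the fallback is for the nurse to cut it into 1 to 2 mm pieces with a sterile scalpel, freeze one dry for DNA, and put the rest in 1 ml of CryoStor CS10. That vial goes into a CoolCell at minus 80 for collection on dry ice. Tissue frozen dry or in PBS won't give you a culture.

Before Wednesday, check that someone can let you in on Saturdays and that the nurse is there at 6 pm. Drop off the first tubes by Thursday, and fetch any irreplaceable sample on Friday if it would otherwise wait until Monday.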